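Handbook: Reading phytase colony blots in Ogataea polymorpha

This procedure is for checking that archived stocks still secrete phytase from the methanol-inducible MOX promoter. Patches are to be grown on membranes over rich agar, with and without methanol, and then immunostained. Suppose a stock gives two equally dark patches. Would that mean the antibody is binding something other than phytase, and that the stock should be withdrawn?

An uninduced patch can contain real product. In Pichia, an albumin-secreting MutS strain using AOX1 can stain as heavily over buffered complex agar with no added methanol as with 1%. For Ogataea, treat this as a risk to check before blaming the antibody.

1. Repeat with an empty-vector strain on each membrane, because it shows how much staining occurs without phytase.
2. Use one methanol plate, one methanol-free plate alongside it, and one sealed methanol-free plate in another incubator. This separates possible vapor induction from signal that needs no added methanol.
3. Rinse away the cells and develop the membranes together, taking early and late pictures. A difference that disappears with time means the stain is saturating.
4. Read the empty-vector patch first. If it is dark, fix the assay background before judging any stock.
5. Read the isolated plate next. If the stock outstains empty vector there, withholding methanol cannot supply your negative control.
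6. Keep stocks that stain above empty vector, and verify phytase in their supernatants by Western blot.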